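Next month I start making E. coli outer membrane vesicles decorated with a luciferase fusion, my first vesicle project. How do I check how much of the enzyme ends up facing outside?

I'd use a protease protection assay, read by both blot and luminescence. Comparing light from intact and lysed vesicles isn't enough, because substrates such as coelenterazine and furimazine cross membranes.

1. Pass the culture supernatant through a 0.45 µm filter, pellet at about 150,000 × g for 2 to 3 hours, and clean up by size exclusion or a density gradient. Free enzyme would otherwise count as exposed. Use fresh vesicles, since freezing can make them leaky.

2. Set up four tubes with about 5 to 10 µg of vesicle protein each: untreated, proteinase K at 100 µg/ml, 1% Triton X-100, and both together. Incubate at 37 °C, sampling at 15, 30 and 60 minutes to find the plateau.

3. Stop with 5 mM fresh PMSF for 10 minutes on ice. Heat blot samples promptly in hot sample buffer, because proteinase K works in SDS.

4. Blot for the luciferase and a lumenal marker such as MBP or SurA. The marker should survive protease alone, and both should disappear when detergent is included. If Triton leaves some protected, try 0.5 to 1% SDS for the blot control.

5. Calculate the exposed fraction as one minus the ratio of protease-treated to untreated signal, using three independent preparations. For luminescence, dilute into the linear range and match the final detergent and PMSF concentrations.

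Test beforehand that the protease inactivates your free luciferase. A compact enzyme can be cut loose and keep glowing, in which case you should separate the vesicles after digestion and measure what was released. It is also worth building a periplasmic luciferase strain now, as its vesicles make the best negative control.

If digestion proves awkward, antibody capture of intact vesicles confirms exposure, and immunogold microscopy or nano-flow cytometry shows how evenly they are decorated. For absolute amounts, run purified luciferase standards on the blot and divide the exposed amount by a particle count.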